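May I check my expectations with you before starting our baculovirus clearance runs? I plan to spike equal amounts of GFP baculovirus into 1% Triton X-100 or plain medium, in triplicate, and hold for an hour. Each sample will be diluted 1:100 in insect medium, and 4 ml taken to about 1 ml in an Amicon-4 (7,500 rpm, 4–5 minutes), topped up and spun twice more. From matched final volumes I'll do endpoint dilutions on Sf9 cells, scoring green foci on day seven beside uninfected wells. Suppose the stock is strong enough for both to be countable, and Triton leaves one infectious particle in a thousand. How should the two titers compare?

Let me follow the detergent first. The 1:100 dilution brings Triton to 0.01%, a little below its micelle concentration, so it should be mostly monomers that can pass through the filter. Three roughly fourfold spins then lower it considerably further, even if removal is imperfect, and the endpoint dilutions reduce it again. I would not expect meaningful further inactivation or harm to the Sf9 cells in the wells that set the titer.

The virus is far too large to cross the membrane. Some may stick to it or be lost in handling, but both samples get the same spins in nearly the same medium and finish at matched volumes, so those losses should largely cancel. With both titers countable, the detection limit does not compress the difference either.

The Triton samples should therefore titer about 1,000-fold below the medium controls, a reduction of about three logs, give or take a few tenths of a log of ordinary endpoint scatter.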